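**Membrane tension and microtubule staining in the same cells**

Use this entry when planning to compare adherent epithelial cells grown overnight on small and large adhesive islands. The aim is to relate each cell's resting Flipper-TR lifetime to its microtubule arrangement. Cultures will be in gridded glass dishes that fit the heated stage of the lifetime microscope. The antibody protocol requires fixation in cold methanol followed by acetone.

Record all lifetimes in living cells before starting the antibody protocol. Reading the probe after paraformaldehyde fixation is worth trying when a response is too fleeting to image and an osmotic control pair separates alike live and fixed. This protocol uses solvents that extract membrane lipids, removing the bilayer on which the probe reports.

1. Stain both island sizes alive under the same conditions, so that labelling does not bias the comparison.

2. Let each dish equilibrate on the heated stage, because temperature affects lipid packing and lifetime.

3. Image the membrane at a consistent plane and note each grid position. The cells are at rest, so there is time to collect enough photons.

4. Fit two exponentials and keep the component with the larger share of photons. Inspect the fits now, since the measurement cannot be repeated after extraction.

5. Apply methanol and acetone, stain the microtubules and find the same cells on the grid. Pair each antibody image with the lifetime recorded while that cell was alive.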